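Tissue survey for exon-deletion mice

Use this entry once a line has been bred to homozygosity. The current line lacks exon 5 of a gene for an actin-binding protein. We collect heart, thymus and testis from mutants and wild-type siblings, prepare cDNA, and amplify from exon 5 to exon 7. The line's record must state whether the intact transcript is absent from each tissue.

1. Before ordering primers, query the available mouse assemblies with the spliced mRNA. Intronless matches suggest retrocopies, which are reinserted messages that survive the knockout. If transcribed, they can give a null animal a wild-type-sized band. Without a matching transcribed copy, expect blank lanes.
2. Align any copies with the parent and find a restriction site present only in the parental amplicon, because length will not distinguish them.
3. Run digested and undigested products from both genotypes for every tissue. Loss of the cut fragments in mutants is the deciding evidence that the intact transcript is gone.
4. Include pure parental product to verify complete cutting. Do not estimate copy abundance from the uncut band, since heteroduplexes also resist digestion.
5. Sequence several cloned mutant products and match them to loci, because multiple copies can share a band. Parental sequence means you should investigate contamination, genotyping and the deletion itself.
6. Keep no-RT controls to detect DNA, remembering that they cannot exclude retrocopy RNA.
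7. Amplify with primers flanking exon 5 as well, because the main assay misses exon-skipped transcripts.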